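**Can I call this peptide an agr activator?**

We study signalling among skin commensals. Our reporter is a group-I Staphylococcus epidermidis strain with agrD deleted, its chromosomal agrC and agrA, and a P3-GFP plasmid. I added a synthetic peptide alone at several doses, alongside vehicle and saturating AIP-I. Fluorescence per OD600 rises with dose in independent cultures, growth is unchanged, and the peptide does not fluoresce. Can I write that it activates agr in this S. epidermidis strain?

**Best answer**

Yes, you can. A rise with peptide alone needs more caution when AgrC and AgrA have been moved into Bacillus subtilis. In that host, some peptides that inhibit agr in the original species raise the signal, and basal AgrA activity can leave only about a twofold gap between vehicle and full activation. Both the direction and the size of an effect then need confirming in the native species.

Your reporter is S. epidermidis with its chromosomal agrC and agrA. The receptor sits in its own membrane, and your claim concerns the very strain you measured, so nothing has to carry over between hosts.

Analyse the plate as usual. Subtract the blanks, divide fluorescence by OD600 to get F, and calculate (F_sample − F_vehicle)/(F_AIP-I − F_vehicle) at each dose. Fit a dose–response curve, and report the EC50 and plateau with their uncertainty if your doses reach saturation. Call the peptide an activator in this strain, or a partial agonist if it levels off clearly below AIP-I.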